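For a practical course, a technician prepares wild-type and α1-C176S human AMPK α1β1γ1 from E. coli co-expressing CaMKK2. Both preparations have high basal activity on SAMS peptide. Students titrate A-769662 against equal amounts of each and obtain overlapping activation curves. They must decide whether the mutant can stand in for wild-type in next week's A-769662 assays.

**1. When does C176S distort such a comparison?**

It does so after bacterial expression without an upstream kinase. Wild-type then autophosphorylates β1-Ser108, stabilising the drug pocket, while the mutant stays unphosphorylated and responds poorly despite being functional.

**2. Does that apply to these preparations?**

No. Co-expressed CaMKK2 phosphorylates Thr172, which lets both enzymes autophosphorylate Ser108.

**3. How should the students proceed?**

They should fit each curve and compare EC50 and maximal activation as usual. If these agree within the assay's precision, the mutant is a suitable substitute.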